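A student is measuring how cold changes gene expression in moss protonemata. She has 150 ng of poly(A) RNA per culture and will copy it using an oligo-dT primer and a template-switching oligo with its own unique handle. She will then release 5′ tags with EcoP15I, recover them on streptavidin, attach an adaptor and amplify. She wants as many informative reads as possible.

**Which oligos should carry 5′ biotin-TEG?**

Both should. Modifying only the switching oligo allows byproducts containing the oligo-dT primer's sequence, whereas modifying the primer as well suppresses them.

**Why should captured poly(A) ends not swamp her library?**

Exponential amplification requires the switching oligo's handle, which they lack. This protection would fail if the oligos shared a handle or the beads alone selected 5′ ends.

**How much improvement should she expect?**

The evidence is too slight to say. She can try both primer versions on one RNA and compare the fractions of raw reads containing primer sequence, counting both orientations.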